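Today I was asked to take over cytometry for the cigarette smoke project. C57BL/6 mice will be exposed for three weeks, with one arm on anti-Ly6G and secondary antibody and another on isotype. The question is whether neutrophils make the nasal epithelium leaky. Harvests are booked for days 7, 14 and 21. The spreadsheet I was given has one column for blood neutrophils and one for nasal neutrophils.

What would that nasal column tell me? It combines Siglec-F+ and Siglec-F− neutrophils, and weeks of antibody may suppress the positive cells more dependably. Suppose they are a quarter of the total and vanish while the others stay. I would write down 25% depletion and call it a failure, having removed an entire population. Blood cannot settle this, since the Siglec-F+ cells sit almost wholly outside vessels.

So each subset needs its own columns at all three harvests: frequency, absolute count, and depletion with a confidence interval. The formula will be 100 × (1 − average treated count / average smoke-exposed isotype count that day).

At the bench, I will exclude vascular cells with intravenous anti-CD45 and stain Ly6G intracellularly, as its surface epitope will be occupied. Live CD11b+ Ly6G+ singlets then get divided against a Siglec-F fluorescence-minus-one tube. Eosinophils will fall out as Ly6G-negative.

I should not assume smoke produces this imbalance, given how slight and inconsistent the evidence is. I will compare the two time courses, then tie any claim about leakiness to which cells fell and for how long.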